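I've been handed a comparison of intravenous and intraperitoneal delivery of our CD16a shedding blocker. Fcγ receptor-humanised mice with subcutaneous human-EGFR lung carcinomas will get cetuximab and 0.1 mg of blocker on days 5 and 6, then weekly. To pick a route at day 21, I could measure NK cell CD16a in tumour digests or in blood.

I'd be scoring one step by how much material survives, and survival depends on every route in and out. Tagged proteins can enter plant peroxisomes and deliver cargo yet leave little trace, possibly because they are then degraded or exported.

My vanishing protein would be CD16a. Effective combination treatment can lower it on tumour NK cells and macrophages, probably through controls other than cleavage. I suspect that the better route could even score worse there.

I'll use blood NK cells, whose cetuximab-induced CD16a loss the blocker prevents. With eight mice per arm, including isotype and cetuximab alone, I'll stain cold with a non-competing clone. Once I've confirmed the loss, I'll compare how much of the CD16a-positive percentage each route preserves.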